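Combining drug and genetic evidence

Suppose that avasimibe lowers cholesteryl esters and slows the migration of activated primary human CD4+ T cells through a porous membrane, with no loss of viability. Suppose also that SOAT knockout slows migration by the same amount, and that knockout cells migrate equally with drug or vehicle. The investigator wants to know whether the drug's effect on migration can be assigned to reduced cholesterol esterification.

An inhibitor can hit its intended enzyme and still change cell behaviour through another. In these T cells, avasimibe suppresses glucosylceramide synthase as well as SOAT, and the plasma membrane loses hexosylceramide and gains ceramide. When an argument rests only on lower esters and healthy cells, it therefore needs measurements of both sphingolipids and a comparison with pactimibe, for SOAT, and eliglustat, for the synthase.

In this example, the knockout already supplies the distinction. Removing SOAT reproduces the slowing, which shows that loss of this enzyme is sufficient. Adding avasimibe to the knockout then changes nothing. Those cells still have their glucosylceramide synthase, so a drug that slowed migration through that enzyme should have slowed them further.

The ordinary interpretation is sound, and the additional inhibitors are not required. The investigator should present migration for control and knockout cells, each with and without drug, beside the ester and viability data, and conclude that avasimibe slows migration by inhibiting SOAT.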